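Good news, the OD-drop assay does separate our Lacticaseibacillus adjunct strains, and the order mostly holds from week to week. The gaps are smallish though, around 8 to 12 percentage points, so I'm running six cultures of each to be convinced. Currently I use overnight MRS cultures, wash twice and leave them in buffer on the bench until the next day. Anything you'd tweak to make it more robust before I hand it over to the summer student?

I'd replace the bench with an incubator and fix the reading time, because lysis depends on temperature and a summer lab could easily blur a 10 point gap. Choose a setting near your usual room temperature, or try 30 °C alongside it once before switching. Read at zero and 24 hours, or whichever interval you've been using.

Next, standardise the cultures, since their age affects autolysis. Use single-use frozen aliquots, one preculture, a 1% inoculum and a fixed harvest time, say 16 hours, recording final OD and pH. Keep your two washes and current buffer, specifying its pH, and start every suspension at the same OD600, around 0.6 to 0.8. Use capped tubes and mix identically before each reading, as settling looks just like lysis.

Six cultures is sensible, and they're most convincing as two independent cultures of every strain on each of three days. Compare strains within each day, and include a buffer blank and your highest and lowest lysers every time. Strains that keep swapping places are probably best called a tie.

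Otherwise, leave a working assay alone. Write a one-page protocol with the expected ranges for those two controls, then have the student run it beside you from the same cultures. That will reveal the steps you do without thinking.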